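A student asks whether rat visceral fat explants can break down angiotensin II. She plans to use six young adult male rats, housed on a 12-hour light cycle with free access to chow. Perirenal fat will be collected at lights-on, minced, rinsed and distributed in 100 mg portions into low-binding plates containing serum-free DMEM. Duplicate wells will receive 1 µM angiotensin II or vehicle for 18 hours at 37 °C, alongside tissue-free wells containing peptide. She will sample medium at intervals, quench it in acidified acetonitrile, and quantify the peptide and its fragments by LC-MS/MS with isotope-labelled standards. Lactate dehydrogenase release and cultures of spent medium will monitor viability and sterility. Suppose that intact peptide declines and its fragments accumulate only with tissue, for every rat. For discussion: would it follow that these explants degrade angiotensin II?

A peptide can vanish from culture medium without being cut, so I would first ask where else it could go. Angiotensin II can stick to plastic, associate with minced fat or enter cells after binding its receptors. The tissue-free wells cover the plastic but not the other two routes. However, neither binding nor uptake alone produces fragments, and here fragments accumulate. These losses could inflate a degradation rate calculated from disappearance, but she is only asking whether breakdown occurs.

The medium and workup could also alter the peptide. Eighteen hours in warm DMEM may allow some oxidation or hydrolysis, and the mass spectrometer can generate fragments in its source. Both should show up in the tissue-free samples too. Acidified acetonitrile should stop peptidases promptly, although it also carries along lipids that can suppress ionization. The isotope-labelled standards correct for that, and suppression would not explain rising products. Fat can make its own angiotensin peptides, but the vehicle wells reveal that background, which should be tiny beside a 1 µM dose.

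The more serious question is whose enzymes are responsible. Microbes introduced at dissection would appear only in wells with tissue, but the spent-medium cultures address this. Mincing releases intracellular peptidases, and rinsing leaves some trapped blood. Lactate dehydrogenase release will flag substantial damage, though it cannot exclude a contribution from leaked enzymes. That would matter if she attributed the activity to intact adipocytes or to fat in a living rat. Her claim concerns the explants as prepared, which include their vessels, stromal cells and cut surfaces.

Provided the planned viability and sterility readings are satisfactory, I am confident it would follow that these explants degrade angiotensin II under these conditions. The risk that adsorption, medium chemistry or sample handling would mimic both peptide loss and tissue-dependent fragment formation is low. The result would leave the responsible enzymes and the physiological rate open, and she should go ahead as planned.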